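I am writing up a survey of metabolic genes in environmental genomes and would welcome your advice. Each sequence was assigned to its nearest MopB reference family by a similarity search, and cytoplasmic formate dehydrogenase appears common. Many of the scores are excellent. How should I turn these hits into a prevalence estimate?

Confirm that each hit has the metal-ligating cysteine or selenocysteine, however excellent its score. Complex I Nqo3/NuoG lacks that residue yet is similar enough to be assigned to formate dehydrogenase, even when your references include both.

Align full translations, with selenocysteine preserved, against catalytic and cofactor-less references, and find the ligand position from a known structure. Drop well-aligned sequences lacking it and flag partial or ambiguous ones as unresolved. Divide genomes with a passing sequence by all genomes surveyed, with and without unresolved cases. Until then, your count is only an upper bound on detected carriers.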